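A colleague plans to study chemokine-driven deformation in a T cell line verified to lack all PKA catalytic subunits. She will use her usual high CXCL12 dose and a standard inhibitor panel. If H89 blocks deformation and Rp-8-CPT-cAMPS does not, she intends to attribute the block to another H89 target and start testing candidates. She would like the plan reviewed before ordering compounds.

Her interpretation would be sound. The same inhibitor pattern deserves suspicion in ordinary CEM cells, which contain PKA. There, Rp-8-CPT-cAMPS changes resting shape and leaves the response to strong CXCL12 intact, yet partly inhibits deformation once the chemokine is cut about threefold. In those cells, an immediate off-target verdict overlooks a real role for the kinase.

Her line has no PKA catalytic subunits, however. Any deformation it shows proceeds without PKA activity, and H89 cannot be stopping it by inhibiting an absent enzyme. That holds at every CXCL12 concentration, so weakening the stimulus has no PKA contribution to uncover.

The routine follow-up is appropriate. She should keep matched vehicle and unstimulated controls, make sure that H89-treated cells remain healthy, and test expressed H89-sensitive kinases with more selective compounds. ROCK is a sensible early candidate because H89 inhibits it and it regulates contractility. Any promising result can then be confirmed by depleting the candidate.

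I recommend approving the plan at her usual dose and ordering the compounds.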